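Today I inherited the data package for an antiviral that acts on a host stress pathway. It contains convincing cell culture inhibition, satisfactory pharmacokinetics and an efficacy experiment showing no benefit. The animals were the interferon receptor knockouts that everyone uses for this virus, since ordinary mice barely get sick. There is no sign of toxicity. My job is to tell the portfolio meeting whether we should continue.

A quick no-go would blame the compound for what might be a limitation of the mouse. The defect that lets the virus cause disease could also remove something the drug requires. Knowing that it acts through a stress pathway does not tell me that it works without interferon.

What I need first is marrow from that strain and from wild-type animals, preferably on the same background. I will derive macrophages and compare nontoxic drug with vehicle under matched conditions, reading viral RNA and infectious titer. Wild-type cells must make enough virus for me to see inhibition. Each genotype gets its own log10(vehicle titer / treated titer), and I will test the interaction between genotype and treatment.

A response in both would make me trust the failure more. No response in either would suggest a cell-specific effect. A response only in wild-type cells would send me to receptor blockade and primary human cells.

This idea rests on very little precedent, so I cannot use it to argue for advancement. I will ask the meeting for time to run the comparison.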